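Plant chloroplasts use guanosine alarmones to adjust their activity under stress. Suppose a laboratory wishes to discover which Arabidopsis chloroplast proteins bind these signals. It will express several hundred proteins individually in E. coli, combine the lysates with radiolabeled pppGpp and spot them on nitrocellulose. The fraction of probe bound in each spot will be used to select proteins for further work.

Assay the entire collection both without competitor and with 100 µM unlabeled GTP. Competition removes many hits, but it can also bring a narrowly missed target to the top ranks, which retesting hits alone cannot do. This is known for one bacterial protein and remains something to check for in plant libraries. Whether reduced background or run variation accounts for it is unresolved. Retain any well exceeding its plate mean by more than 2.5 standard deviations in either condition, and confirm binding with purified protein.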